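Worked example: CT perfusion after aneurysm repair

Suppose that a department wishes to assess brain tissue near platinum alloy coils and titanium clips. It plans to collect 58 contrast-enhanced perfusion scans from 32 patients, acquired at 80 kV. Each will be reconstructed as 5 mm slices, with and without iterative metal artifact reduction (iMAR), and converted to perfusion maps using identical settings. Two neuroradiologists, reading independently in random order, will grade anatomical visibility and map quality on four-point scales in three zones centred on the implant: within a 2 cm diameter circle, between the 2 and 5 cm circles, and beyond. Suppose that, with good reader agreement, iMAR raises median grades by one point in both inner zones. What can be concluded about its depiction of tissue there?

The tissue looks clearer with iMAR, but the grades cannot establish that its anatomy or perfusion is shown correctly.

Because each scan is its own control, the improvement can be credited to the reconstruction. The difficulty lies in how it is achieved. iMAR replaces measurements corrupted by metal with estimates drawn from neighbouring data and a simplified image. This suppresses streaks, but can also smooth away real detail, and two readers may agree in preferring a smooth, incorrect picture.

That would matter little if few measurements were replaced. At 80 kV, however, a platinum coil mass is nearly opaque, and a large share of the rays crossing adjacent tissue also cross the metal. Perfusion maps depend on enhancement of only about 5 to 15 HU, so modest errors could hide or mimic a deficit. The risk is greatest in the innermost zone around coils, and smaller farther out or beside titanium.

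The department should report improved perceived quality, separately for coils and clips. Claiming accuracy requires a reference, such as a perfusion phantom scanned with and without implants.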